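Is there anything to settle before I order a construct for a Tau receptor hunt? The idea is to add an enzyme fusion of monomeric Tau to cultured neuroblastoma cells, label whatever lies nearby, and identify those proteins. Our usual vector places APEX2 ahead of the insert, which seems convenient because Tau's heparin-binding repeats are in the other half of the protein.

Order it with APEX2 after Tau, at the C-terminus. Distance from the repeats doesn't make the N-terminus safe. On SH-SY5Y cells, APEX2 in that position can wipe out binding of human Tau monomer, while the C-terminal fusion binds well and increases with dose. Masking of a binding region, altered conformation and a faulty preparation are all possible explanations, and the choice is the same for each. This doesn't carry over to other ligands, for which you should compare both ends.

Your linker or line could behave differently, so budget for one blot. Expose cells to fusion, plain Tau or enzyme alone, all at roughly 200 nM, for 30 minutes at 4 °C. After cold washes, blot what remains next to the inputs and untreated cells.

A fusion that lags far behind plain Tau needs an integrity check, then a moved or smaller tag and another test. If both fail, validate the assay on cells known to bind Tau. Begin the hunt when the fusion matches plain Tau and beats the enzyme alone.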